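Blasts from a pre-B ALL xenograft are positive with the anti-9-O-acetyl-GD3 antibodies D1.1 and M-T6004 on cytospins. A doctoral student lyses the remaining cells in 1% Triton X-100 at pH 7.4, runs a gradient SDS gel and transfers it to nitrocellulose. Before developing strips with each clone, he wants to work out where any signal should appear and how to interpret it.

The prediction follows from how the signal forms.

1. Each antibody recognizes sugars. If only the small ganglioside carried them, the protein region would be blank. Glycoproteins, however, may have similar termini, although a shared epitope is unproven.

2. Enough protein-bound 9-O-acetyl sialic acid endures separation and transfer to remain detectable. He should anticipate many bands with either clone. Bands around 100 kDa, attributed to sialylated nucleolin, and 75 kDa are likely, though known chiefly from a single line.

3. Position alone cannot identify a carrier. He should therefore immunoprecipitate nucleolin and blot it with both antibodies, especially D1.1, for which the evidence is indirect.

4. Binding alone cannot prove O-acetylation. He should incubate matched strips with active 9-O-acetylesterase, inactive enzyme or buffer, then apply an esterase-inactive hemagglutinin-esterase Fc probe. Signal lost only after active enzyme demonstrates the modification. Repeating this with each antibody tests whether it needs that group.

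5. The cytospins also contain proteins, so their staining cannot establish the ganglioside. That requires thin-layer immuno-overlay or mass spectrometry of a lipid extract never exposed to alkali.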